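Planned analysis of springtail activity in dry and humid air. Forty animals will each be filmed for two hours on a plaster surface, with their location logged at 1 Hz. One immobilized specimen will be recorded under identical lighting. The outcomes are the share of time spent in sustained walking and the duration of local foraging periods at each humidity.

These tracks arise from slowly changing behaviour overlaid with camera jitter, occasional jumps and brief misdetections. The resulting extremes persist after log-like scaling, and Gaussian state models can mistake each for a transition. Our hidden Markov model will therefore have Student's t emissions.

**Variables.** Because direction is poorly defined near rest, a binary reversal term (v₁·v₂ < 0) will substitute for turning angle. Speed and acceleration, whose correlation signals dwelling, will enter as asinh(value/noise), calibrated on the immobilized specimen. Acceleration will use the velocity difference, or the sum during reversals, divided by Δt.

**Estimation.** Each state's likelihood will be its reversal-flag probability times |S|^(−1/2)(1+q/5)^(−7/2), where q = (x−μ)ᵀS⁻¹(x−μ) and S is three-fifths of the covariance. Forward-backward reweighting will proceed with a common covariance and switching locked at Δt/τ (τ = 86,400 s), so that lone frames cannot end bouts. One unrestricted pass will follow convergence.

**Validation.** Time-permuted data should collapse largely into one state. We will also report τ = 300 s and per-animal fits. Jumps are too brief for this model and will not be treated as a state.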